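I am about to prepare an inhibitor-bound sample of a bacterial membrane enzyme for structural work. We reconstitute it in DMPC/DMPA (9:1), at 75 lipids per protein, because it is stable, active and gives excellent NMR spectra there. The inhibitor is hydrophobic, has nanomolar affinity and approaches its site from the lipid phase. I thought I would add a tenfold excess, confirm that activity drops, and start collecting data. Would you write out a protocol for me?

The dose needed by an inhibitor that travels through a bilayer depends on that bilayer, even when the enzyme works perfectly well in it. DMPC/DMPA can require around 30 times more compound than native-like lipids. Provisionally, expect your tenfold excess to leave activity close to the control, and choose lipid and dose together.

1. Make two preparations at 75 lipids per protein, one in your current mixture and one in a native-like mixture. POPE/POPG (4:1) is a reasonable model of the E. coli inner membrane. This comparison matters most.

2. Titrate each from one to at least 300 inhibitors per protein, because a series ending at 100 could miss the response. Hold preincubation constant, initially one hour at room temperature, and express activity relative to solvent alone in the same lipids.

3. Work out the maximum membrane mole fraction, R/(R + L), from the inhibitors (R) and lipids (L) per protein. You would reach 12% at tenfold and 80% at 300-fold. The latter could inhibit through aggregation or bilayer disruption, so changing lipids is preferable to adding more.

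4. If potency differs, prepare protein-free vesicles of each mixture in heavy water, with about one inhibitor per five lipids. Collect proton magic-angle-spinning NOESY spectra at mixing times of 50 to 400 ms. Weaker cross peaks between inhibitor and acyl chains support poorer penetration, although mobility also influences them.

5. Adopt the mixture that gives inhibition at a low dose, and use that verified ratio. Confirm that basal activity and the spectral fingerprint survive the switch, and record a fresh inhibitor-free reference, since lipids alone can move peaks. Matching fingerprints do not establish matching drug sensitivity.

The size of the shift rests on limited evidence, poor penetration is an unproven explanation, and the lipid property responsible is unknown. Let your own titrations decide.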